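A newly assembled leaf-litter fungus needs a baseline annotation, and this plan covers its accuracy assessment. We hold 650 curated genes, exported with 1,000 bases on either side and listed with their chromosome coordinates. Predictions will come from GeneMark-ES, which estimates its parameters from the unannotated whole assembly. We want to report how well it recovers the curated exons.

The usual approach is to accept the export as it stands, and its weakness appears when that file is used to train a gene finder. The flanks then supply the intergenic model, and their length can shift exon accuracy substantially in a program such as SNAP, so it needs tuning for each program. Here, GeneMark-ES trains itself on the assembly and never reads the export. Changing the flanks could not change a prediction, so we will keep the file and proceed normally.

We will run GeneMark-ES on the full assembly in its fungal mode and compare predictions with the curated genes in chromosome coordinates. Assessment will be confined to the region between each curated start and stop codon, because predictions beyond it may be genuine genes that nobody has curated.

An exon will count as a match when both ends agree. We will report matches divided by curated exons as sensitivity, and matches divided by predicted exons as specificity. Whole-gene agreement will be given separately. All 650 genes can serve in this assessment, since their annotations played no part in fitting or tuning.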